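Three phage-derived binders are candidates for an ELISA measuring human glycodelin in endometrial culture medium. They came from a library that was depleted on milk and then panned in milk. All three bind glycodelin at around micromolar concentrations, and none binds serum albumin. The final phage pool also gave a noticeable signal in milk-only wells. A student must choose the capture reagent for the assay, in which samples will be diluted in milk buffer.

**Question 1. Can the student simply choose the tightest binder?**

No. Glycodelin shares the lipocalin fold with β-lactoglobulin, which is abundant in cow's milk. Depletion does not guarantee removal of clones that bind both, and albumin cannot reveal them. β-Lactoglobulin in the diluent could occupy such a capture reagent and reduce sensitivity. The milk-only signal makes checking especially important.

**Question 2. What should be measured before choosing?**

Titrate each clone against purified β-lactoglobulin and glycodelin in twofold steps from about 0.08 to 10 µM, using the same orientation and fitting model. Calculate Kd(β-lactoglobulin)/Kd(glycodelin), treating any Kd above 10 µM as approximate. Include albumin at the top concentration, and run the parent scaffold against everything. How often depletion fails is unknown, so test every clone.

**Question 3. How does this decide the capture reagent?**

A ratio near one means no discrimination and excludes the clone. Favour a high ratio, then compare glycodelin standard curves with and without milk. If no clone is adequate, change blocker, counter-select with purified β-lactoglobulin and measure again.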